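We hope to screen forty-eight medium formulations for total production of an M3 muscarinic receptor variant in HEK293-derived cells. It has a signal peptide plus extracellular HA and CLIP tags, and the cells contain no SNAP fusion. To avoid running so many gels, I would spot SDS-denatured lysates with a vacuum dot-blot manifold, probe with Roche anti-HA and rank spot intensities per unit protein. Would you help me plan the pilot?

Build the pilot around which receptor forms get counted. On denaturing gel blots of this construct from HEK293-derived cells, Roche anti-HA sees only a lesser, faster band and misses the predominant, mature, N-glycosylated receptor. A dot has no size separation, so the same omission would be invisible and could favor media that stall maturation.

Take several formulations and a non-expressing control, and run conventional blots with NEB's anti-SNAP antiserum, which binds CLIP and detects both forms. Check that both bands dilute linearly, then try (mature + immature) / loading signal, after background subtraction, as your reference. Spot dilutions of those same lysates and probe with each antibody, subtracting the control spots. The antiserum is the first candidate for the screen if its dots follow the reference.

"How much can I trust it on dots, and what if they don't follow?" the scientist asked.

"Its success is established for gel blots, so trust the dots only as far as your pilot supports them," the expert said. "Cross-reacting proteins all land in the same spot. If the dots disagree, screen on gels with the antiserum. If the gel signals aren't linear either, rank the media by binding-competent receptor, using specific binding of about 15 nM [3H]QNB to membranes."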